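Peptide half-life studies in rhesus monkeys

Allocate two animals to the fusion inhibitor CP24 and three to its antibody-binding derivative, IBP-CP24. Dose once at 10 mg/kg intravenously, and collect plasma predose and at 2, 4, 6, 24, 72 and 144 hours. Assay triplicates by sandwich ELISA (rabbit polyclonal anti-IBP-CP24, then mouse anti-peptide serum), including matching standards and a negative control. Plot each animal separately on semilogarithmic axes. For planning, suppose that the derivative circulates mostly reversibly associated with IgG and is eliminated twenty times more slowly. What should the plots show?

First-order elimination gives a straight line on semilogarithmic axes once distribution is complete, with a slope inversely proportional to half-life.

The ELISA could distort that slope only if its response per unit of intact drug changed over time. Reversibly bound peptide can leave IgG during dilution and capture, and because plasma IgG is abundant and steady, any masking should be a roughly constant fraction. That would lower the line without tilting it. Inactive fragments would need to retain two epitopes and outlast the parent to flatten the curve, whereas small free fragments are rapidly cleared by the kidneys. Neither effect is likely to obscure a twentyfold difference.

For a rough illustration, half-lives of 2 and 40 hours would leave CP24 at one eighth of its starting level by 6 hours, while the derivative would retain about 66% at 24 hours, 29% at 72 and 8% at 144.

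Expect two steep CP24 curves, probably near or below detection by 24 hours, and three derivative curves that remain measurable for days, with terminal slopes about twenty times shallower.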